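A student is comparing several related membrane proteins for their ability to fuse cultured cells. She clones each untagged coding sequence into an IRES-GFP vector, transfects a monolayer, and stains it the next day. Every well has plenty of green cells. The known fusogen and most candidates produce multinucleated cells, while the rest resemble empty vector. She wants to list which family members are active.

Retest each negative as an untagged open reading frame (ORF), alone on its transcript, before making the list.

**1. Why is this needed when the proteins are unaltered and the cells are green?**

A downstream IRES-GFP cassette can make a weak fusogen look inactive. GFP is translated independently, so it does not show how much candidate protein was made. Expression might fall below a fusion threshold, although the cause is unknown. A strong control can keep fusing in a vector that hides weaker relatives.

**2. How should she set up the retest?**

She should put all the untagged ORFs in one backbone without the cassette and use a highly transfectable line such as 293T. She needs empty vector, a known fusogen, and a separate GFP plasmid in parallel wells. Staining nuclei and F-actin reveals syncytia. Because evidence for the effect is limited, she should compare both formats at 18 and 48 hours.

**3. What can she then conclude?**

A candidate that reproducibly fuses only without the cassette is fusogenic, with construct-dependent detection. One that fails in both formats, with working controls, shows no detectable fusion under those conditions.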